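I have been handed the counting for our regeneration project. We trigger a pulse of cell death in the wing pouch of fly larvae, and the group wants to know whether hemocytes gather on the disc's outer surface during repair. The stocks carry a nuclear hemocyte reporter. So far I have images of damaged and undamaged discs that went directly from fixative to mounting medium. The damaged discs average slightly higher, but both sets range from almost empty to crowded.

The crowded undamaged discs bother me. Every disc sits in hemolymph and picks up bystanders, and nothing in this preparation removes them. They could be burying a real response.

My instinct is to protect every cell, since washing might take more from one group than the other. But if recruited hemocytes spread and hold on harder, that uneven loss is exactly what I want to measure. I need enough washing to shed bystanders without tearing off the recruited cells too.

The evidence comes mostly from Myc cell competition, and labs disagree even there. I will have to test whether it carries over to regeneration.

1. I will prepare undamaged discs, damaged discs and Myc mosaics as a positive control.
2. All will get 30 minutes in 4% paraformaldehyde at room temperature.
3. I will rotate them gently in PBS with 0.1% Tween-20, for 10 minutes per wash, mounting some from each group at every point from zero to five washes. I cannot assume that soaking alone works.
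4. I will count surface nuclei blind and plot them against wash number. Any cells buried in the wound get a separate tally, because this reasoning does not cover them.
5. I will pick the point where undamaged counts settle low while the mosaics still hold cells, probably three or four washes. High, scattered controls would suggest too little washing, and bare mosaics too much.
6. I will measure nuclear area, including in the unwashed images. Larger nuclei on damaged discs would suggest flattening without relying on detachment, though that does not measure adhesion directly.
7. I will then run new larvae under the chosen conditions. Adding antibodies later means checking that whole protocol again.

My figure will say "wash-resistant hemocytes per disc" and give the number, length and agitation of the washes. It cannot tell us how many cells touch a disc in the living animal.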